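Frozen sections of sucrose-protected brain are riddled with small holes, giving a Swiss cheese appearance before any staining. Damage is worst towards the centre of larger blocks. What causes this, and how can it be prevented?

This is ice crystal damage from slow freezing, often worsened by incomplete sucrose infiltration. The centre of a large block is last both to equilibrate and to freeze.

Trim fixed tissue to about 5 mm thick, and take it through 15% and 30% sucrose at 4°C until it sinks in each, allowing an extra day or two. Blot, use minimal OCT, and freeze in isopentane chilled with dry ice to about −50°C. Store sealed at −80°C and avoid thawing. Blocks that must stay large do better in graded glycerol, up to 20% with 2% DMSO.

If your damaged blocks had already sunk, freezing speed is the likelier culprit. Existing holes are permanent, so use the outer parts of those blocks and test the new method on spare tissue.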